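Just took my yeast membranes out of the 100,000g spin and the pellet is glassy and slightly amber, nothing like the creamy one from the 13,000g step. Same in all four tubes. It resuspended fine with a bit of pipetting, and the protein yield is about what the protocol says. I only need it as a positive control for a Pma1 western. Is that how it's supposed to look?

Yes, that's how it should look. A 100,000g yeast pellet is made of tightly packed small vesicles and ribosomes, so it is normally glassy and slightly amber. The 13,000g pellet is creamy because its larger membranes and organelles scatter more light. With easy resuspension and the expected yield, you can go straight on to the western.

1. Freeze whatever you don't need today in single-use aliquots at −80°C, ideally in buffer with protease inhibitors and about 10% glycerol.

2. Warm the sample in SDS sample buffer at 37°C for 10–15 minutes. Don't boil it, because Pma1 aggregates and can stay at the top of the gel.

3. Load about 2 and 10 µg in neighbouring lanes of an 8% or 10% gel. Pma1 is abundant, so one of those should give a clear band without swamping your samples.

4. Use your usual transfer for a protein of this size, such as a cold wet transfer at 100 V for 60–90 minutes, and check it with Ponceau. Expect the band at about 100 kDa.

If you still have the 13,000g pellet, run a lane of that too. Much of the plasma membrane comes down at that speed, so it often gives an even stronger Pma1 band.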